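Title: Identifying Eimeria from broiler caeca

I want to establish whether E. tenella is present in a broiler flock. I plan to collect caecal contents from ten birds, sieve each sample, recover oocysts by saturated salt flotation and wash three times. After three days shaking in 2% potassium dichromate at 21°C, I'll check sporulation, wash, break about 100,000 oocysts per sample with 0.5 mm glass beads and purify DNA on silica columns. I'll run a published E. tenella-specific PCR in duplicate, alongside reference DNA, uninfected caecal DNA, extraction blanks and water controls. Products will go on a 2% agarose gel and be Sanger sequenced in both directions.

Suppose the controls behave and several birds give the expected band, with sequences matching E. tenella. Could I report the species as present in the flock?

Salt flotation, dichromate sporulation and bead breakage rely on oocysts being buoyant, chemically resistant and mechanically crackable. Chicken Eimeria are the very organisms these steps are routinely used for, and E. tenella develops in the caeca, so I see a good fit between the method and the material.

Caecal contents can be pasty or bloody, and oocysts trapped in cores may float or sporulate poorly. Three days at 21°C is also on the cool side for complete sporulation. However, sporulation is checked, and unsporulated oocysts still contain DNA that beads can release. Residual salt, dichromate or blood could inhibit PCR, but the washes and silica columns address that. All these problems would push toward a missed infection, and none would create a matching sequence.

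Could another species be mistaken for it? E. necatrix also forms oocysts in the caeca and is a close relative, while oocysts from the small intestine can pass into caecal contents. That would undermine identification by location or shape. Here, though, identification rests on specific primers and on sequence read in both directions, where the stretch between the primers should expose a cross-reaction. A mixed infection would not make the E. tenella finding untrue.

Contamination from reference DNA deserves thought, because it would also sequence correctly. Yet it would have to strike several birds' samples while sparing the extraction blanks, uninfected caecal DNA and water controls, which seems unlikely. Carryover between birds could inflate the number of positives, but would still require a source within the flock. A live vaccine strain could also give this result, although that is still E. tenella, and the claim concerns neither strain origin nor disease. Likewise, ten birds would estimate prevalence poorly but can establish presence.

I would go ahead as planned and, given those results, report E. tenella as present in the flock. The risk of a false identification looks very small, and I am highly confident that the evidence would support that statement.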